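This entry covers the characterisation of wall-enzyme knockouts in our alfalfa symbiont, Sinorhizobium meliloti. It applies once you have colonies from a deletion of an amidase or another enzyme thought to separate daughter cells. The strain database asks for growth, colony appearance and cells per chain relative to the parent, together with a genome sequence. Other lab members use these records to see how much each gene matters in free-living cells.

1. Freeze several independent isolates immediately, however small or tacky. About five passages can erase much of a separation defect without any change that sequencing detects. If you have only a much-restreaked strain, remake it.
2. Log every passage, including construction, so that each measurement has a known history.
3. Score the first plates. Badly affected cells may not grow in liquid.
4. Carry isolates and parent through five passages, or more to match your working culture, freezing as you go. Compare early and late stocks together with little regrowth. This is the essential check, because the evidence comes from one other species and gives no safe passage number.
5. Count all chain lengths and clumps in lightly handled light-microscope samples. Recovery chiefly removes the longest chains.
6. Assess traits individually, as a lasting motility defect can accompany improved growth.
7. Sequence both stages to seek mutations, and complement to confirm the gene's role. Neither certifies unchanged severity.
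8. Enter both states with passage numbers, using the earliest as the gene's effect. Use later cultures only for traits that held steady.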